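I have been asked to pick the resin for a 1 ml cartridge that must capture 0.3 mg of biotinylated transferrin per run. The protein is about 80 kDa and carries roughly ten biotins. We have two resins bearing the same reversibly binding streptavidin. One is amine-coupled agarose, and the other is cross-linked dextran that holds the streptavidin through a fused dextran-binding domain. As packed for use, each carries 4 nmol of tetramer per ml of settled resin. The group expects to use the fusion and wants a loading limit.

My instinct is also to take the fusion, since random amine coupling can block or damage binding sites. When would that instinct mislead me? Anchoring domains probably take up extra bead surface, so a fusion resin can saturate with far fewer ligands than a coupled resin holds. In a fixed bed, that shortage can outweigh better binding per molecule.

Here, though, both resins carry 4 nmol/ml. The figures already count assembled tetramers, so the fusion's greater mass is not flattering it. They also describe the resins as we will run them, so I need no further deduction for partial saturation. With equal densities, efficiency decides, and I will use the fusion.

Now I can size the load.

1. Capacity in mg/ml is density × usable sites × efficiency × target mass in kDa ÷ 1,000. I will allow two sites per tetramer, because a bound transferrin probably obstructs the neighbouring pocket.

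2. With a starting efficiency of 0.75 for oriented anchoring, I get 4 × 2 × 0.75 × 80 ÷ 1,000 = 0.48 mg/ml. Amine coupling, at 0.5, gives 0.32 mg/ml.

3. Multiplying by the 1 ml bed and loading to 80% gives a limit of about 0.38 mg on the fusion resin. That covers our 0.3 mg.

4. Fusion resins can hold singly biotinylated proteins too weakly for purification, but ten biotins should be ample.

5. Those efficiencies rest on little evidence and may differ for transferrin. I will overload one cartridge with 1 mg, allow 30 minutes of contact, and subtract the protein in the flow-through and washes from the input. I will also measure the eluate, since bound protein does not always come back.

I will tell the group to go ahead with the fusion at 0.3 mg per run, subject to that check.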